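Three extra letters in a repetitive stretch of a bacterial gene leave it readable from end to end, so surveys commonly score it as active. But they also add one amino acid, and for reasons unknown, that can abolish the enzyme's detectable activity.

Chemists can be similarly misled when heating fermentation broth to convert canadine into the yellow alkaloid berberine. Most canadine disappears within hours, while little berberine has yet formed, probably because the material pauses partway. In each case, something necessary for success gets mistaken for success itself.

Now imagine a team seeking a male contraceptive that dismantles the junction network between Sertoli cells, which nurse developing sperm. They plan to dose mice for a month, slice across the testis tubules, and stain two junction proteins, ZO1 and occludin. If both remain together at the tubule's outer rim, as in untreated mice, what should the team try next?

Proteins at the rim are the readable gene, or the consumed canadine. They satisfy one condition, while leaving open whether the junctions actually connect. Calling the network intact could mean abandoning a drug that works, or raising its dose needlessly.

The chemist can heat for longer, but this team needs a different angle. The junctions resemble a net lining a pipe. Saw through the pipe, and both a sound net and a torn one show a ring of cut threads. ZO1 and occludin can thus overlap in their usual position even when the network is in fragments, and slices cannot establish that it is even roughly whole.

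The next experiment should keep the dose and examine unsliced tubules. The team should tease them from fresh testes, fix them gently and stain for ZO1. A confocal microscope can then stack images through the near wall alone, showing the net face-on. They should search several regions per mouse for broken outlines, trusting those only if untreated tubules handled alongside show continuous ones.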